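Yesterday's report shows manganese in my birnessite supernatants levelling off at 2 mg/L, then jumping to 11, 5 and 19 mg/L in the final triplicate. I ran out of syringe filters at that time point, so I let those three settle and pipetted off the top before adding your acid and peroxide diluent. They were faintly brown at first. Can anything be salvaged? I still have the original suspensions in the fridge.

The earlier time points should be fine, but those three values can't be used as dissolved manganese. The brown tint was almost certainly fine birnessite that hadn't settled. Acid and peroxide reduce it to soluble Mn(II), so the colour cleared and the particles were measured too. Just 5 to 35 mg/L of carried-over solid would explain the excess, and uneven carryover explains the scatter. Filtering or rerunning those acidified samples won't help, because the solid has already dissolved.

The refrigerated suspensions are worth resampling today. Mix each, withdraw an aliquot and pass it through the same type and pore size of filter as before, discarding the first millilitre or so. Check that the filtrate is colourless against white paper, and only then add the diluent. Record the suspension pH and send all three with a filter blank, plus a retained earlier sample to link the runs.

If you still have no filters, centrifuge at about 10,000 g for 20 to 30 minutes, transfer the upper half and spin that again. A laser pointer is a handy check, since a beam more visible than in clean water means particles remain.

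Results near 2 mg/L with good agreement would support your plateau. Report them with the actual sampling time and storage conditions, since cooling slows the reactions without stopping them. If they remain high and scattered, try a 0.02 µm filter or a centrifugal ultrafilter to remove colloids. If they agree at a different level, the manganese may really have changed, either during the run or in storage. In that case, or if that exact time point is essential, run a fresh triplicate, sampling once on the plateau and again at the final time.

Keep the original three values in your records, marked as excluded because they were unfiltered.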